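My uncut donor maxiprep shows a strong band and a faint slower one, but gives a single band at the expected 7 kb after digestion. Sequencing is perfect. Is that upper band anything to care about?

No, that's a normal maxiprep. The strong band is supercoiled plasmid, and the faint one is most likely nicked circle, or possibly a little dimer. Both become the same 7 kb linear molecule when cut, which is just what you saw.

Go ahead and use it as your donor. Storing it in aliquots at -20°C and avoiding hard vortexing will help keep it supercoiled. I'd only make a fresh prep if the upper band became dominant or a smear appeared.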